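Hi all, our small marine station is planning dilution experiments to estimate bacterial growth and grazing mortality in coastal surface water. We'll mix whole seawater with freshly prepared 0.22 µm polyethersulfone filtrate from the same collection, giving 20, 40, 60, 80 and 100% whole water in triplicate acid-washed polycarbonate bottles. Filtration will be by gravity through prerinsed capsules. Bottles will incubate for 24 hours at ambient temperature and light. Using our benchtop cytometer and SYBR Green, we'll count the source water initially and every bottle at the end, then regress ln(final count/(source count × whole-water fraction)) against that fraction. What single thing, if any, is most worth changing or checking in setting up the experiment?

Your regression depends on what the filtrate brings into each bottle besides water. Organic leachates could stimulate growth, as could material from ruptured cells, but prerinsed capsules and gravity filtration already limit both. Most viruses will pass through, so viral mortality is not diluted along with grazing. That suits a grazing estimate, provided you read the intercept as growth net of viral losses.

The filtrate can also bring bacteria. Some marine cells are small or flexible enough to pass a 0.22 µm membrane, and they can enlarge and divide during incubation. SYBR Green will count them at the end, yet your denominator assumes that every starting cell came from the whole-water portion.

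Suppose, for illustration, that the filtrate holds 5% of the source concentration. Your 20% bottles would start at 0.20 + 0.80 × 0.05 = 0.24 of the source count, while you would assume 0.20. If those cells grow like the rest, apparent growth is inflated by ln(1.2), or about 0.18 per day. The error shrinks to zero in the undiluted bottles, giving exactly the negative slope you would attribute to grazing. Even 1% passage adds about 0.04 per day at the dilute end. I can't tell how much your capsules will pass, but the larger error would be a substantial share of ordinary coastal rates. Triplicates would all share it, and the regression could still look convincing.

The change most worth making is therefore to count every bottle immediately after mixing and regress ln(final count/measured initial count) against whole-water fraction. Use the same staining and gates at both times, with the threshold low enough to include the small, dim cells. For fifteen extra samples, you remove a real risk of overestimating both growth and grazing.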